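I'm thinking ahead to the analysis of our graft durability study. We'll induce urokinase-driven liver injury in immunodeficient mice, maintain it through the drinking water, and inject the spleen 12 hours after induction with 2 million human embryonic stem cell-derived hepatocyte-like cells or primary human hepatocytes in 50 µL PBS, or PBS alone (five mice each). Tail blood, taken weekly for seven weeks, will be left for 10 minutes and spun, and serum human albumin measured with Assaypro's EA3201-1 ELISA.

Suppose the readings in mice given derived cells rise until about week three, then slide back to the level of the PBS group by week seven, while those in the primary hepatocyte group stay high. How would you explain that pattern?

Your serum will contain tens of milligrams of mouse albumin per millilitre, so even slight antibody cross-reactivity could give a signal. To explain this curve, though, it would have to rise and fall only in recipients of derived cells. The PBS mice have the same injury and mouse albumin, so they capture that background. Returning to their level means the graft's output has become undetectable.

I also considered the drinking water. If the inducer is doxycycline, it can inhibit mitochondrial translation and reduce drinking, and immature cells might be more sensitive than primary hepatocytes. However, usual dosing is unlikely to eliminate a graft, and three weeks of rising output alongside a durable primary graft argues against major toxicity.

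The handling steps fit the pattern poorly too. Holding cells in PBS and injecting a dense suspension can reduce initial survival, but would not cause a decline starting weeks later. Ten minutes may leave clotting incomplete, but albumin stays in the liquid either way, and every group is treated alike. Human albumin also clears from mice over days, so a three-week rise requires continuing production.

I would read this as transient engraftment and function. The derived cells initially settle and mature or expand, then die or lose their hepatocyte phenotype, while the primary cells show that the model can sustain a human graft. Incomplete maturation with poor long-term integration is the likeliest explanation, although albumin alone cannot separate cell loss from loss of function. At week seven, collect liver and spleen for human-specific Alu qPCR and staining for a human nuclear marker, human albumin and AFP, ideally with extra mice sampled at week three. Disappearing human cells would indicate graft loss, whereas persisting albumin-negative cells would indicate loss of hepatic function.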